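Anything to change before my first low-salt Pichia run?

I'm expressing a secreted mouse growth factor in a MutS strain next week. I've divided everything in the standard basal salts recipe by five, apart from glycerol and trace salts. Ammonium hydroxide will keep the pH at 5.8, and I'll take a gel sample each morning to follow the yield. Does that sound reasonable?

Best answer: Put in about 5 g/L ammonium chloride before setting the pH and inoculating, even with ammonia as your base. One-fifth the phosphoric acid takes one-fifth the ammonia to neutralize, so most of your nitrogen reserve is missing, and pH control won't necessarily compensate. In such medium, proteolysis can begin suddenly and wipe out the product overnight. Your morning gel would tell you too late. Nitrogen starvation is the suspected cause, though unproven, so check ammonium and collect samples for reducing gels every few hours on this first run.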